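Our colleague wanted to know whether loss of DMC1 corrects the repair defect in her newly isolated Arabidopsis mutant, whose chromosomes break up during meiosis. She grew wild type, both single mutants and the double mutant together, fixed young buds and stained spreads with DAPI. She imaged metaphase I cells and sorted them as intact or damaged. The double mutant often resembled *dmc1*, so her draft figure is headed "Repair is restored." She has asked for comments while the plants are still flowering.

The genotypes are right, but the images come from too early a stage to support the heading. A univalent can look sound while carrying a broken chromatid, probably because cohesion holds the pieces against the sister. Adding anaphase I would not settle it, since centromeric cohesion lasts until anaphase II. Arabidopsis meiocytes complete both divisions despite damage, so she can look after that point.

1. Most importantly, she should base the verdict on anaphase II to early telophase II. She needs about 50 or more of these cells per genotype, drawn from several plants, with metaphase II listed apart.
2. In all four genotypes, she should count fragments and bridges and grade severity. A simple damaged percentage can reach its ceiling and obscure partial repair.
3. She should score metaphase I and anaphase I separately for univalents, tangles, bridges and fragments. Whole chromosomes distributed unequally are not breakage.
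4. For each plant and stage, she should divide fragmented cells by total cells scored, then compare the double with both singles, treating plants as replicates. A steeper rise between divisions than in *dmc1* suggests hidden damage.
5. She should count seeds per silique. Full rescue would bring the double close to the poor fertility of *dmc1*, because univalents still segregate at random.
6. She should confirm that breaks form, for example by staining for a break marker.

The heading can stay if breaks form and fragmentation remains near the *dmc1* level after sisters separate. If nearly all late cells are fragmented, it should describe a milder phenotype with defective repair, although some breaks may have been repaired. Removing RAD51 or XRCC3 as well would test whether the improvement depends on recombination.

Masking by cohesion has not been shown directly, and unresolved chromatid links that snap could also produce late fragments. She should measure the difference between divisions in her own plants and borrow no correction factor.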